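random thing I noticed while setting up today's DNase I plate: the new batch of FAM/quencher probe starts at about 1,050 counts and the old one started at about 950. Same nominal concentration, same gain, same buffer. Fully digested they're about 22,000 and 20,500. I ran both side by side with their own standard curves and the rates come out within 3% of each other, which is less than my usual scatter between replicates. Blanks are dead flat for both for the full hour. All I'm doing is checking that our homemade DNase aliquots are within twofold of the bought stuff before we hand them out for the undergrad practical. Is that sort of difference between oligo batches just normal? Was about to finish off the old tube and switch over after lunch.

Yes, that's normal. Differences of 5 to 10% between oligo batches are routine, usually from small differences in actual concentration, labelling or free dye. Both of yours give about a 21-fold increase on digestion, the blanks are flat, and the rates agree far more closely than a twofold check needs. Finish the old tube and switch after lunch, using the new batch's own standard curve.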